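On a DNA footprinting gel, a thymine substitute called aminoallyl-dU ought to leave a gap in the ladder. It leaves a band instead, because reactions intended for guanine and adenine cut there too. Nobody knows the mechanism, but the band can make a protected region look exposed.

A PCR test for splicing of the plant RNA bZIP60 has its own false signal. Unspliced template gives a faint product of the spliced size, probably through miscopying at a double hairpin. Running genomic DNA alongside reveals how much the procedure contributes. Each method generates something easily attributed to the sample.

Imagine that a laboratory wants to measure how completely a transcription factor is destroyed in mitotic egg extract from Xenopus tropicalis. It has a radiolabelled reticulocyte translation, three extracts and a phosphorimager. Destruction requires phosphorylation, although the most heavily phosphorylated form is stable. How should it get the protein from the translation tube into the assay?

The protein will have sat among enzymes with more abilities than the one required, and whatever they do to it travels into the measurement. Here the unintended chemistry belongs to lysate kinases, which can phosphorylate a protein as it is made. In standard Xenopus extract, this can speed its passage to a hyperphosphorylated form that evades destruction. The same is worth suspecting in the related frog, where it would make destruction look less complete than it could be.

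No blank can simply be subtracted, as it can in the splicing test, because the change alters the protein's later fate. Prepare two versions instead. Leave one untreated, and give the other 30 minutes at 37°C with alkaline phosphatase on beads. Put both through desalting spin columns, so that no beads enter the assay. Add equal volumes with similar radioactivity to the same extract, and total all the bands over an hour. A smaller residue from the treated version would justify treating routinely.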